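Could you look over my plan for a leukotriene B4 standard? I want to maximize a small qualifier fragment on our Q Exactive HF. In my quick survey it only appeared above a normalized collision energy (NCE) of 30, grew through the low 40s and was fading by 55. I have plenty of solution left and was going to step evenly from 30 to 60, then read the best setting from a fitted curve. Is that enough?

An even sweep across the peak is the usual first choice, and it is right here. It becomes wasteful on this instrument below roughly NCE 18, where mediator spectra often stop responding to the setting and smooth curves can fit poorly. Your window starts at 30, and your fragment clearly rises and falls within it.

Run 30 to 60 in unit steps with 15 to 20 scans each. Divide the fragment's intensity by each scan's summed intensity, fit all the settings, check the residuals and take the maximum.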